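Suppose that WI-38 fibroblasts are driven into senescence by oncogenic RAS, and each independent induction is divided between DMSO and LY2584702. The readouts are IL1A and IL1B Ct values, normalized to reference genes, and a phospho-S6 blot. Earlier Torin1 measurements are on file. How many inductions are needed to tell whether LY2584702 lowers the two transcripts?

S6 phosphorylation and cytokine expression can move separately in RAS-induced senescence. Losing S6K1 or S6K2 reduces cytokines with phospho-S6 nearly intact, while LY2584702 blocks the phosphorylation and leaves most IL1A and IL1B expression. A blank phospho-S6 lane therefore cannot justify importing an effect from knockdown or Torin1.

Lacking numbers for this compound, take a fractional reduction r of 0.2. This is a planning assumption, supported only by weak responses in one fibroblast model.

Treated cells retain 1 − r of the transcript. Each PCR cycle doubles the product, so ΔCt rises by δ = −log2(1 − r), or 0.32 cycles.

If pilot paired differences have standard deviation s, their mean over n inductions has standard error s/√n. For 80% power at two-sided α = 0.025 per gene, δ must span 2.24 + 0.84 standard errors. Solving and adding a small-sample allowance gives n ≈ 9.5(s/δ)² + 3.

Because δ is squared, the assumed effect matters enormously. With s = 0.5, a halving needs six pairs, but 20% needs about 26.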